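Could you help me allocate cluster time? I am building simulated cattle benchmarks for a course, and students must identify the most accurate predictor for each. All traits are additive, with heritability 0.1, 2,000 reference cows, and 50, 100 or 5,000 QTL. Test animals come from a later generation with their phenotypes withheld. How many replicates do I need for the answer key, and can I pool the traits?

Leakage of test records would be most people's worry, but withholding those phenotypes deals with it.

Before pooling, consider that your datasets range from concentrated signal to diffuse signal. Methods that hunt for a few strong predictors tend to thrive at one end, while methods that treat predictors uniformly perform similarly throughout. Averaging can hide a change of winner.

Random forests are the hunters here, probably profiting from markers near large QTL, and GBLUP is the uniform method. A pooled key would likely name GBLUP and mark down students who correctly chose a forest for the sparsest trait.

With around 50 QTL a tuned forest can win despite additivity, and your modest reference and low heritability work in its favour. By 100 QTL expect that lead to be gone, although the boundary may shift with your design. Schedule one tuning replicate and about 20 evaluation replicates for each QTL number, making 63 datasets, and fit every model to identical data. Write three separate keys from the paired differences in accuracy against true breeding values, accepting either model wherever the standard error leaves the winner unclear.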